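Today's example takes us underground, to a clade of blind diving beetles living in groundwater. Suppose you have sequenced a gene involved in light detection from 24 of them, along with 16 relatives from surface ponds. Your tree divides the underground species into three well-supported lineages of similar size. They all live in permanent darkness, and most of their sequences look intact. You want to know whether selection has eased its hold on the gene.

Most of you would mark every underground branch as test and run RELAX. The program fits ω(test) = ω(reference)^K, where ω is dN/dS. A K under one means selection has weakened, and a K over one means it has strengthened.

But you have just given three lineages a single K. Imagine that one uses the protein for something besides vision, under intensified selection, while another is letting it decay. The first can dominate, and you get a significant, nicely converged answer that is backwards for the second. We have little evidence on how often this happens, so you check your own data.

First, map verified stops, frameshifts and splice-site mutations onto the tree. Different mutations in different lineages suggest independent losses. Keep pseudogenes that align, masking the disrupted codons. For copies too decayed to align, the mutations themselves are your evidence.

Second, write down your three lineages before seeing any test result, even if every copy proves intact.

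Third, run the whole clade, and pencil in that answer.

Fourth, and this matters most, run each lineage by itself, internal branches and all. Specify the pond beetles as the reference every time, and leave the remaining underground beetles unlabelled so they stay out of the comparison. Correct for multiple tests.

Fifth, see which side of one each K falls on. If they agree, keep your pencilled answer. If they disagree, describe each lineage individually, and repeat the overall run without the one that seems to be driving it.

Finally, compare with your mutation map and branch-model dN/dS. Remove pseudogenes to see whether intact copies are relaxed too, and try the same partitions on partner genes to see whether the effect is specific.

Don't keep splitting until only a few short branches remain, because you lose power. A nonsignificant test settles nothing, and a relaxed gene may still work.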